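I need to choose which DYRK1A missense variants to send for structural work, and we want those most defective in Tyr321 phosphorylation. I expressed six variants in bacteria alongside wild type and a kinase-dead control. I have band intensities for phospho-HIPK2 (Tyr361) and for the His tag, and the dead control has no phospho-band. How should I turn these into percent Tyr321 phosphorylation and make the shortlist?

Make a provisional shortlist based on relative tyrosine autophosphorylation, and measure Tyr321 directly before committing to structures. This antibody also detects bacterial DYRK1A-Y321F, probably through other phosphotyrosines. Your dead control cannot reveal that, because it loses every site. A weak variant could therefore have normal Tyr321 phosphorylation and less phosphate elsewhere.

1. Subtract the kinase-dead background from each phospho-signal, divide by the His signal, and express the result relative to wild type. Omit variants whose His signal is near background.
2. Express Y321F alongside wild type and kinase-dead protein, and probe with your antibody, anti-His and a general phosphotyrosine antibody. Retained signal with your antibody means it is not site-specific. Lost signal is informative only if Y321F still autophosphorylates elsewhere.
3. Compare the candidates with wild type by quantitative tandem mass spectrometry, requiring fragments that locate the phosphate on Tyr321. Base the final choice on that.

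The off-site share of the wild-type band is unknown. Subtracting Y321F will not yield a percentage, because that substitution can itself change kinase activity.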